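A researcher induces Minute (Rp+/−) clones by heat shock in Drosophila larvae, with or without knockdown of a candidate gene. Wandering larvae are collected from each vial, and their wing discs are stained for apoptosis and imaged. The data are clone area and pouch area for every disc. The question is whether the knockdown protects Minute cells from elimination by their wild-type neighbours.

A quick comparison of genotype means could report rescue when the knockdown sample simply contains more females. Minute cells cover substantially less of the pouch in males, and the two distributions may barely overlap.

Define coverage as loser area divided by pouch area. With male mean M, female mean F and male fraction p, a sample averages pM + (1 − p)F. Even if the knockdown does nothing, subtraction gives:

knockdown − control = (p_control − p_knockdown)(F − M).

This term vanishes when both groups are the same sex. Therefore, sex larvae before dissection and compare each with same-sex controls from the same heat shock, since batches also differ.

Coverage reflects growth as well as death, so it cannot establish protection alone. Image the full depth, because dying cells lie basally, and score the apoptotic fraction of losers within 8 µm of winners and in clone centres. Border death shows no detectable sex difference. If it stays unchanged while coverage shifts, suspect altered growth.

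The sex effect is documented by one laboratory only, so measure F − M in your own siblings.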